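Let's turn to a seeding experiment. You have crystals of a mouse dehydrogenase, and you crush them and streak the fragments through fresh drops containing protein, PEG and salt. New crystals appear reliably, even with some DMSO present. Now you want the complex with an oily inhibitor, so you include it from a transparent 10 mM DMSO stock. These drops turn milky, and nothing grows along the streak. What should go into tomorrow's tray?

More seeds are tempting, but seeds cannot dissolve an inhibitor. That transparent tube told you about solubility in neat DMSO. Your drop is mostly salt water, where the compound may precipitate heavily enough to stop growth.

So change what you deliver it in, and do that before lowering the dose, which risks empty sites. By volume, take 25% Cremophor EL, 24.5% ethanol and 40% PEG 400, with 5 mM Tris-HCl at pH 8.0 and water making up the rest. Dissolve your solid in that at 10 mM. Put 0.2 µl into a 2 µl drop, then streak as before. You now have roughly 2% surfactant, whose micelles probably keep the compound dispersed.

I can't promise success, because experience with this mixture is very limited. Give each solvent its own row. Leave protein and seeds out of one drop in each row to reveal insoluble inhibitor, and leave inhibitor out of another to see whether the protein objects. When crystals come, let an omit map tell you whether anything bound.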